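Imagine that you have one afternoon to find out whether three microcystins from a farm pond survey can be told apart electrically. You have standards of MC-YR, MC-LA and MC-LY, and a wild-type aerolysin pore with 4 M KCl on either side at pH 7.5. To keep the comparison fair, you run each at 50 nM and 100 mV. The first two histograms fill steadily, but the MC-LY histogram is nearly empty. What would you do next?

Most of us would reach for more MC-LY. But an empty histogram can come from an empty pore or from one that is hardly ever free, and you need the current trace to tell which. Aerolysin is very good at catching these molecules, and it can hang on for hundreds of milliseconds. Supply too many and the events themselves change. They develop a second level and often get stuck. We aren't sure whether that reflects aromatic sticking or a second molecule following the first.

Fifty nanomolar suits your other two standards, as it does MC-LR, but it can be too much for MC-LY. So bring that one down to 25 nM or less. Then go up to 160 mV so that it leaves sooner, and rerun all three at that voltage. These are working values, so watch for single dips that return to baseline, and dilute again if necessary.

Now be patient. Collect over five hundred events each, across at least three pores, and compare the percentage of open current that each congener blocks.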